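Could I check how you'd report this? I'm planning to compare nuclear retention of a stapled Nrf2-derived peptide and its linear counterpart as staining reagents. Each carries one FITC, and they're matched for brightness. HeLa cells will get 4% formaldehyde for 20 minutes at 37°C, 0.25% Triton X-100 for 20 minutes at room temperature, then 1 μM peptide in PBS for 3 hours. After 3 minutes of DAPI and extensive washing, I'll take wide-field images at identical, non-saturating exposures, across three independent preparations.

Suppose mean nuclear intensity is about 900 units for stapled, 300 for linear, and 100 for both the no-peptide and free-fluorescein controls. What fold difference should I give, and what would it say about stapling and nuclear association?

Let's start with the 100 units present without peptide. Subtracting them leaves us 800 for stapled and 200 for linear. Free fluorescein adds nothing, so the dye alone isn't retained, and brightness is already matched.

Now we ask what else each step does. Formaldehyde crosslinks chromatin and alters protein surfaces, while Triton strips lipids and exposes hydrophobic sites. A staple could stick to these, which might contribute substantially to the signal, but that would still be retention. Those treatments also remove uptake barriers and most protease activity, so better entry or survival is an unlikely explanation. During three hours in PBS, plastic may adsorb peptide, but probably takes more of the stapled one, shrinking the gap. DAPI could compete for DNA, though a brief, identical exposure is unlikely to create such a difference. Washing removes weakly held peptide, which is part of what we're measuring.

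We should report about fourfold greater background-corrected nuclear retention, (900 − 100)/(300 − 100), calculated for each preparation and given with its spread. Stapling increases this peptide's wash-resistant association with nuclei in fixed, permeabilized HeLa cells. That figure isn't an affinity ratio, and sequence-specific binding or live-cell targeting would be separate claims.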